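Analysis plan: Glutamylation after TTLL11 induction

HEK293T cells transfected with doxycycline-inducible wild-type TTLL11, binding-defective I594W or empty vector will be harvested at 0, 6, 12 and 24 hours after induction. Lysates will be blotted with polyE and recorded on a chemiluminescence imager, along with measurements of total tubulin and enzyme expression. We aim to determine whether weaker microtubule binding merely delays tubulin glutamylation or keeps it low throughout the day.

We will first locate β-tubulin by stripping each membrane and reprobing with anti-β, then locate α likewise. PolyE signal between them will be measured separately, and unresolved lanes will be rerun. That signal represents an unidentified TTLL11 substrate which I594W still modifies, so including it could suggest that the mutant catches up, even after vector subtraction. Since the evidence is qualitative, we will inspect the pattern at every harvest.

Using R = β polyE/total tubulin, we will plot (R_I594W − R_empty)/(R_wild-type − R_empty) for each post-induction time, provided enzyme expression is comparable.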